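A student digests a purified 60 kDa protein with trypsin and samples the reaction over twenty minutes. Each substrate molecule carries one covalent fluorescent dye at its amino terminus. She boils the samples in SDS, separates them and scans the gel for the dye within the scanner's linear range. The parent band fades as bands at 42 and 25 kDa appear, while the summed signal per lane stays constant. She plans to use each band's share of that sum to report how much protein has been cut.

Question 1. What would a hasty verdict on her plan get wrong?

It would reject her fractions as uncalibrated. That objection applies to Western blots, where an antibody can detect a parent and its fragments very unequally although all contain its epitope. Those signals need comparison with an antibody-independent measurement. Her signal comes directly from a covalent dye in the gel, so there is no antibody response to correct.

Question 2. Should she divide each intensity by the fragment's mass?

She should not. That adjustment suits Coomassie staining, where longer chains bind more dye. Here every visible molecule carries one fluorophore, whatever its length. The steady lane total also supports the view that cutting neither changes brightness nor sends labeled pieces off the gel.

Question 3. How should she calculate the result?

She should proceed as planned. After subtracting background from each fluorescence reading F, the percentage cut is 100 × (F42 + F25)/(F60 + F42 + F25). Pieces lacking the amino terminus are invisible, but each original molecule is still counted exactly once through its labeled end.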